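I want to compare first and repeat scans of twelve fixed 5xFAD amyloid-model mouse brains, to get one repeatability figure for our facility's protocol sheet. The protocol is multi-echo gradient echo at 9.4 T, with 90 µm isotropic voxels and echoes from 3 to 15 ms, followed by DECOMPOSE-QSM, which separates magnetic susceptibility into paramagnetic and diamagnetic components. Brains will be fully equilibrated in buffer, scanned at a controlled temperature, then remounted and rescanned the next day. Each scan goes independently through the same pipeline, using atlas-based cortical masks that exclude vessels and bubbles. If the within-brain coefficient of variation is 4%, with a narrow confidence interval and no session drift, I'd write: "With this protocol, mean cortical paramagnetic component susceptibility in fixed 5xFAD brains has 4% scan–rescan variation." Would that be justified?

I'm claiming repeatability for one regional mean under one protocol, so I need to know whether the two scans sample the variation a user would meet. Remounting, rescanning the next day and processing independently cover positioning, shimming, registration and fitting. Buffer equilibration deals with fixative washout, and temperature control deals with the temperature dependence of paramagnetic susceptibility. Any orientation effect from remounting properly belongs in the figure.

Is 15 ms long enough for the decomposition? At 9.4 T, that gives the same phase evolution as about 47 ms at 3 T, so the echo train isn't unreasonably short. Individual 90 µm voxels may be noisy, but a cortical mean pools tens of thousands or more, and the remaining random error is part of what I'm measuring.

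Iron and diamagnetic amyloid can share a voxel, and the model may separate them imperfectly. Fixation also alters relaxation. Either could bias the paramagnetic value, and a stable bias could make the percentage look good. That would matter if I claimed accurate iron measurement or sensitivity to pathology, but my sentence says only how well this output repeats in fixed 5xFAD brains.

Could the agreement come from something other than cortex? Vessels and bubbles are the obvious strong sources, and both are masked out. Any leftover bubble artifact that changes on remounting would count against repeatability. Independent processing also means the second result doesn't inherit the first one's fit.

Twelve pairs could give an imprecise estimate, but the narrow interval I'm requiring answers that, and the absence of session drift makes a single figure reasonable.

If the results come out that way, the sentence is justified, and I'll put it on the protocol sheet as written.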